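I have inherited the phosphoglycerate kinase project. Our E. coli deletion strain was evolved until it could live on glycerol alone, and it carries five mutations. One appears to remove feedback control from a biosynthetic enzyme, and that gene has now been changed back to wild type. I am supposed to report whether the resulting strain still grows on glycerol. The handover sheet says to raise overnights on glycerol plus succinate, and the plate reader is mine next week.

What would those overnights select for? Feedback control can break in many ways, and with glycerol present, any cell that breaks it again could multiply ahead of the rest. Washing would keep those cells, making a necessary mutation look dispensable.

So I need glycerol out of the preculture. I will try xylose plus succinate, which still feeds both sides of the block. That swap rests on one enolase-deficient background, so I will compare candidate media using independent colonies, keeping whichever supports both strains, preserves the parent's phenotype, and gives the least escape.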